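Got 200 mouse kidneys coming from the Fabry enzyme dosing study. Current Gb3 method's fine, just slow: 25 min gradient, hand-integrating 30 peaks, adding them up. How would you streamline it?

I'd shorten the run and automate the integration, keeping your extraction as it is. Assuming this is LC-MS/MS, you don't need to resolve 30 peaks, because the transitions already distinguish most isoforms.

1. Use your existing data to sort the isoforms by zero, one or two extra ceramide hydroxyls (15.995 Da each, counting ordinary d18:1/16:0 as zero), adding transitions if a class is missing. Hydroxylated Gb3 in male mouse kidney appears to respond little to enzyme, so a single total can hide dose differences. Choose isoforms that carry about 90% of each class, and check that they track its full sum in vehicle, treated and wild-type animals of each sex.

2. Move to a 50 × 2.1 mm C8 or C18 column at about 50 °C and 0.5 mL/min. With your current solvents, try a steep two to three minute gradient, a one minute wash and re-equilibration, aiming for five minutes overall. Check carryover after the top standard.

3. Set up integration in Skyline or your vendor software, normalize to your internal standard, such as C17:0 Gb3, and export the three class sums and total automatically. Review only flagged peaks. Compare doses on the non-hydroxylated sum, and report the others too, since they are still stored substrate.

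4. Bead-homogenize at a fixed tissue-to-buffer ratio and extract aliquots in solvent-compatible 96-well plates. Randomize groups across plates, with calibrators, blanks and a pooled kidney QC every 10 to 15 injections.

5. Before committing, run about 20 old extracts spanning the range by both methods. I'd accept agreement within 15% after accounting for omitted isoforms, with no bias by treatment. A dilution series will reveal suppression or saturation.

That takes the study samples from about 83 instrument hours to 17. Keep acquiring all the transitions if you can still get 12 or more points across each peak, so the minor species are there if anyone asks.

If you need the complete total, HILIC is a good alternative because the isoforms elute close together with the internal standard, although it takes more development. If the method is formally validated or this is a one-off, just automate the integration and class sums and let the existing gradient run for four or five days.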